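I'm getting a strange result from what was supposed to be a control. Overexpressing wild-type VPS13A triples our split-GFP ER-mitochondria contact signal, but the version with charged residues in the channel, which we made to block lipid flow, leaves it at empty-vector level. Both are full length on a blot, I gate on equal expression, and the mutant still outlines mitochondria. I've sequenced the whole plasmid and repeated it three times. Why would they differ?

Most likely your mutant has lost the ability to tether as well. Outlining mitochondria shows that its C-terminal targeting region works, but says nothing about the ER end, and a full-length band does not establish folding. I would consider three explanations, in this order:

1. The charges have distorted the rod or its ER-binding region. Burying charges in a hydrophobic channel can disturb the N-terminal tip or the presentation of the FFAT motif to VAP. The fix is fewer substitutions, placed further from these regions, or bulky hydrophobic residues that narrow the channel.
2. The extra contacts depend on lipid occupancy or flow. Lipid could stabilise the bridge, or transfer could remodel the membranes so that contacts expand. This would be interesting, but needs several independent, well-folded mutants that still bind both organelles.
3. The mutant tethers, but the reporter misses it. Split-GFP depends on gap width and the abundance of both halves, which gating on VPS13A does not control. Blot for both and try a long-range reporter, since VPS13A is roughly 20 nm long.

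The quickest discriminator is to coexpress tagged VAPA or VAPB and image without split-GFP, whose essentially irreversible assembly can itself stabilise contacts. Compare empty vector, wild type, your mutant and an FFAT mutant at matched expression. Wild type should enrich VAP along mitochondria. If your mutant resembles the FFAT mutant, ER engagement is defective, and a VAP co-immunoprecipitation will help show whether binding itself is lost. If it recruits VAP normally, the second and third explanations move up, and electron microscopy of contact length and spacing can separate them.

If redesigning fails, add an ER anchor to the N terminus of both proteins. Restored signal would point to faulty ER attachment, although the anchor may itself impair transfer.

Meanwhile, avoid using this construct as a tethering-only control, because any phenotype could come from lost contacts. A synthetic ER-mitochondria linker of similar span is a better stand-in.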